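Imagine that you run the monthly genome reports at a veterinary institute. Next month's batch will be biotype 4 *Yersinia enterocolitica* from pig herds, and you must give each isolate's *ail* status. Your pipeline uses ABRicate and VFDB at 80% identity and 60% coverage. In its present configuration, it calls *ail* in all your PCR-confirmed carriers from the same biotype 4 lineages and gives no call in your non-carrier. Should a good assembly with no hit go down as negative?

Yes, it should, and I want you to see what entitles you to say so.

You may remember that this combination of tool, database and cutoffs has a blind spot. With one version of the database, it passes over *ail* in entire collections from biotypes 2/3, 4 and 5. The other virulence genes still show up, so nobody gets a warning. Where a pipeline has never been challenged with the right carriers, you annotate the genomes and extract the gene before calling it absent.

Now look at what you have here. Your carriers were confirmed by a separate method. They belong to the species and lineages you are surveying. And the very configuration you will use next month finds their *ail*, while leaving the non-carrier blank. Whatever produces that blind spot, it would have made those carriers fail if it were operating in your pipeline.

So you have no need of an annotation step. Screen the batch, give the versions, cutoffs and control results, and report that isolate as negative.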